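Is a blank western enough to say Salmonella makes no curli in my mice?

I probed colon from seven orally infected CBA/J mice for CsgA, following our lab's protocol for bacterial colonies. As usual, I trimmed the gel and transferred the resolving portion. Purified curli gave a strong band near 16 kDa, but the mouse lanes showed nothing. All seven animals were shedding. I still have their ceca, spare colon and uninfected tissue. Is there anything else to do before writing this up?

You may have thrown your signal away with the top of the gel. Colony protocols use formic acid once, and after that treatment essentially all the detectable curli from tissue can still be sitting in the well. Your standard doesn't exclude this, because purified fibers may come apart more easily, even when spiked into a sample.

Redo the blot with three acid cycles, which takes slightly more than three days.

1. Powder the tissue under liquid nitrogen. Include those ceca, which often give better bands than colon.
2. Put 50 mg in 500 µL of SDS sample buffer and boil for 10 minutes.
3. Centrifuge for 5 minutes at 25,000 × g. Keep the pellet and rinse it twice, using 500 µL of water each time.
4. Working in a fume hood, break it up in 500 µL of 90% formic acid. Freeze acid and solids together at −80°C for an hour, then lyophilize for 24 hours on a system that tolerates acid.
5. Go through step 4 a second and a third time, always with new acid. This is the essential change.
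6. Take up the residue in 50 µL of 1× SDS sample buffer and clear it for 2 minutes at 25,000 × g.
7. Without boiling, load 20 µL of supernatant straight onto a 5% stacking/12% resolving gel, next to your acid-treated standard. Leave the stack and wells on for transfer.

Check for the 15–17 kDa monomer and a dimer at roughly double that. If only the well lights up, treat further before deciding. Run uninfected tissue identically, plus tissue carrying a curli-deficient mutant if available, since well staining can be nonspecific.

The evidence behind this is thin, and three cycles may not release everything. You can test it by giving equal aliquots zero, one and three cycles and watching for signal to migrate into the bands. Even then, lightly colonized mice may fall below detection, so report bacterial loads too.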